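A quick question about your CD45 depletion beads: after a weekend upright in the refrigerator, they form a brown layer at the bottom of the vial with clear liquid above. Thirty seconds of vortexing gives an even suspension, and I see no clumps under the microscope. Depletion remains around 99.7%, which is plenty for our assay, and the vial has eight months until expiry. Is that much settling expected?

Yes, that's normal. Magnetic beads are much denser than their buffer and readily settle over a weekend. Even resuspension, no clumps and 99.7% depletion show that they're working well, so keep using the vial.

Just vortex immediately before pipetting, and remix between samples so each gets the same dose. Continue storing them upright at 2 to 8 °C, away from the back wall where they could freeze.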